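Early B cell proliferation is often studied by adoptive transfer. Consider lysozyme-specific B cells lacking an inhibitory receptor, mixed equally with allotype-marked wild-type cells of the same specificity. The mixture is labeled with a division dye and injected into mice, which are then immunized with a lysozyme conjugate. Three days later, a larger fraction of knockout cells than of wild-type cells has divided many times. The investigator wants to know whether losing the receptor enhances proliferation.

The natural first move is a paired test within each recipient. This establishes a gap but cannot assign it, because knockout cells that capture scarce T cell help may slow their partners while gaining little themselves.

To assign it, give a second, equally large group of mice wild-type littermate cells mixed with the same reference preparation. Do this in parallel, keeping allotypes, ratio, dose and immunization identical. Plot the highly divided fraction for the knockout (M), its partner (Rm), the littermate control (W) and its partner (Rw).

M − W estimates how the knockout changed under competition, and Rm − Rw estimates how its neighbors changed. Calculate confidence intervals with mice as replicates and experiments as blocks. The corrected gap, (M − Rm) − (W − Rw), is simply the first contrast minus the second, so even it may consist mostly of wild-type suppression.

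Evidence for such shifts is narrow, so check whether yours recurs on repetition. Without the second group, say only that knockout cells out-divided their competitors.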